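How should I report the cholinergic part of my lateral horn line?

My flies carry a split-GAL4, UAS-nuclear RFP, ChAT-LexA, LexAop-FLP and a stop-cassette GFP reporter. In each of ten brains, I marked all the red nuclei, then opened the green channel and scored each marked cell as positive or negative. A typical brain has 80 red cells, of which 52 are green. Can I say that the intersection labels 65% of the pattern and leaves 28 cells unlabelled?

Yes, your counts support both statements.

This arithmetic becomes unsafe when the parent is counted in one genotype and the flip-out intersection in another. The intersection can then include many cells that the parent reporter never revealed. Dividing the totals overstates the fraction, and subtracting them understates the remainder, even when both counts are highly reproducible.

You, however, marked the red nuclei first and scored GFP in those very cells. Each of the 52 is one of the 80. A green cell without a red nucleus could not enter your tally, so your numerator is a subset of your denominator. You can proceed in the ordinary way.

1. For each brain, record R, the number of red cells, and D, the number of those cells that are also green. Apply the same scoring criteria throughout.
2. Calculate the labelled fraction as D/R and the remainder as R − D. Your example gives 52/80 = 65% and 80 − 52 = 28.
3. Summarise the ten fractions and ten remainders with their means and standard deviations. The sample size is the number of brains, and plotting each brain will show readers the variation.
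4. Give the full genotype, and state that GFP was scored only in RFP-positive cells of the same specimen.

Describe the remaining cells as RFP-positive and GFP-negative. Their lack of GFP does not itself assign them a transmitter, since recombination may miss some cells. Your proposed word, "unlabelled", is appropriate.

For the methods section, you could write: "Parent neurons were identified by nuclear RFP and individually scored for flip-out GFP. The double-labelled fraction and the number of GFP-negative parent neurons were calculated for each brain."

You do not need to build the other transmitter intersections to justify either number, because you have already observed membership in the parent cell by cell.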